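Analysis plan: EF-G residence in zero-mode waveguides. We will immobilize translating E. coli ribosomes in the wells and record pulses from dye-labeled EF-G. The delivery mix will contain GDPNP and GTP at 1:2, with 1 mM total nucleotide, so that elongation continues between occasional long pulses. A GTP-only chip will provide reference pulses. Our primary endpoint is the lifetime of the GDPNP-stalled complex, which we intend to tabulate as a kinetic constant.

Free GTP will surround every stalled complex in these wells. With labeled EF-G on E. coli ribosomes, raising GDPNP:GTP can lengthen stalls severalfold as well as multiply them, probably because the bound factor escapes by exchanging analog for GTP. One mix therefore cannot establish a constant.

We will add a 3:1 chip at the same total nucleotide and illumination. We will measure the bleaching lifetime inside the wells, since bleaching could hide a difference, and censor truncated pulses.

Each mix will be fitted to two exponentials by maximum likelihood, with the slow lifetime and its fraction free. Provided both yield plenty of stalls, we will then fix normal release from the GTP-only chip and compare a shared stall lifetime with separate ones. This checks whether a shift comes from the fitting.

Every tabulated lifetime will carry both nucleotide concentrations. If a shared value fits well and is far below the bleaching lifetime, we will use it between these ratios. If the lifetime rises, we will tabulate each mix separately and extend the movies.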